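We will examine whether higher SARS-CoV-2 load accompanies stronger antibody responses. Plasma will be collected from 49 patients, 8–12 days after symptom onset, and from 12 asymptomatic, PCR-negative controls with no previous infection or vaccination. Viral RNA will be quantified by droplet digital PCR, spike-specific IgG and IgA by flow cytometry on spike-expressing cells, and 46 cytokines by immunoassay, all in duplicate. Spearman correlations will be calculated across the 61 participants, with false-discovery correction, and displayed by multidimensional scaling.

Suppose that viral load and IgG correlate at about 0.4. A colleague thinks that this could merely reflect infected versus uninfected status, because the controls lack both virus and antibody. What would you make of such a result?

Your colleague's explanation can be sized. The 12 controls, about a fifth of the sample, will rank at or near the bottom for both measurements. If all patients rank above them, the pooled Spearman coefficient would be roughly 0.48 even with no relationship among patients. Plasma RNA is often undetectable, but with half the patients negative, pooling could still give roughly 0.25 to 0.3. False-discovery correction will not remove this, and multidimensional scaling will inherit it.

The reagents could contribute smaller effects. Heparin, if used, can inhibit amplification, and spike-expressing cells can bind unrelated antibodies. With EDTA plasma and subtraction of binding to spike-negative cells, these should mostly add noise, and neither is needed to explain your result.

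I would not take 0.4 as evidence that higher viral load accompanies stronger antibody responses. It is about what infection status alone could produce, and could even conceal a negative relationship among patients. Recalculate within the 49 patients, accounting for days since onset and showing which samples fall below detection. Use the controls to set assay backgrounds, and redo the cytokine correlations and scaling plot on patients alone as well.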